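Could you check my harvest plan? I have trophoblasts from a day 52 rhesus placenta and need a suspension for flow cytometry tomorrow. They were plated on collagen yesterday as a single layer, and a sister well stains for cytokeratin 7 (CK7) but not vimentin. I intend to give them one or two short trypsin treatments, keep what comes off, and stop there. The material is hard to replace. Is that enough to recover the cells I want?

Keep the first harvest, as you planned. Stopping early is risky when mild trypsin is working on pieces of early rhesus villi, where the first three digests can be poor and most useful trophoblasts emerge later. Your cells are already isolated and lie in a single layer, so there is no tissue left to release a better population. Rinse off the medium, add trypsin, and watch until the cells lift. Then add serum, collect them, and check that the dish is clear. Further digestion would only risk damaging them.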